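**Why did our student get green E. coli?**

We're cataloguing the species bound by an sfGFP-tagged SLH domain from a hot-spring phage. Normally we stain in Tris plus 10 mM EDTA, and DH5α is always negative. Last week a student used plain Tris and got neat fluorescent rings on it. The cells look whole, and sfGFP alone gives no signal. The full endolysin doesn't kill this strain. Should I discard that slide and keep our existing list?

**Accepted answer**

Keep the slide, because it may be your only view of a native surface. Your usual buffer opens the outer membrane by releasing lipopolysaccharide, which could take a binding target with it. E. coli needn't have the conventional SLH ligand to be labeled. Survival is no counterargument, since an endolysin can spare bacteria that its binding domain recognizes.

The bigger issue is that every other negative on your list is now undecided, including the Gram-positives, whose S-layers EDTA can disrupt. Rerun the whole collection, dividing each culture between plain Tris and Tris with 10 mM EDTA and changing nothing else. Base the catalogue on intact cells in plain Tris. If DH5α again lights up only there, enter it as an EDTA-sensitive binder. Reserve negative entries for strains that are unlabeled in both buffers.

To test whether the rings depend on the binding site, change the conserved binding-motif arginine to alanine. Verify that this mutant no longer labels the native host, then try it on untreated DH5α.

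Don't name lipopolysaccharide as the ligand yet. It is only a candidate, and these images can't identify it.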